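An outcome that needs only a little activity conceals the loss of the rest. Yeast with defective splicing still grow on an efficient splicing-dependent marker, since a trickle of product sustains them. It takes a poorly spliced version of the marker to put mutant and normal cells on opposite sides of the growth threshold.

Similarly, mice can perform memory tasks normally while many hippocampal neurons lack a targeted receptor, possibly because the unaffected cells suffice. Recordings from individual neurons reveal a loss that the animal's performance never suggests.

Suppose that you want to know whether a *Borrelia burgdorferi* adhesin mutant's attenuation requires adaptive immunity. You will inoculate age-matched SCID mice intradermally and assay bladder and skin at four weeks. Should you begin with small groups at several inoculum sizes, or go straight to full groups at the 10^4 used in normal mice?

A single, undemanding challenge has the same weakness as the plate or the memory task. At 10^4, a poor colonizer can attain parental burdens in SCID mice, probably by catching up as the parent levels off, and so be mistaken for an immune evasion mutant. Begin with the small groups, making the task harder as in yeast.

1. Pilot both strains in SCID mice at 10^4 and 10^3.
2. Select a dose that separates them and gives reliable, readily measured parental infection.
3. Confirm with about ten new mice per group, including a complemented mutant.
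4. Report every dose, and never infer immune evasion from equal burdens at just one.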